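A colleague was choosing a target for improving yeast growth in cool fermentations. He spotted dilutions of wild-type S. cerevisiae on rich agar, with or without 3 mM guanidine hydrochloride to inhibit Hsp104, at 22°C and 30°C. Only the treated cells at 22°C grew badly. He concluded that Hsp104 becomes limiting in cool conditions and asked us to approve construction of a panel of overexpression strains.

Hold off on the panel. Guanidine itself is much more inhibitory near 22°C than at 30°C, especially to diluted cells, and it affects more than Hsp104. These plates therefore cannot identify the target. First compare an HSP104 deletion with its parent at 22°C without drug, using identical dilutions. If the deletion grows normally, loss of Hsp104 does not explain the defect, and the proposal loses its basis. For further inhibitor work, titrate from 0 to 3 mM at that temperature and density, and verify that the tolerated dose still cures a prion reporter.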